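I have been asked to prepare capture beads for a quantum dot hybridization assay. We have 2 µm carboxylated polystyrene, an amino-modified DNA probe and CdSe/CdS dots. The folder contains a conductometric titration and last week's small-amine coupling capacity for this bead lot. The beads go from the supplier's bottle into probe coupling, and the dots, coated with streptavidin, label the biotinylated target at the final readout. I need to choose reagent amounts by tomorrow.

If I hastily marked the capacity down because quantum dots are involved, I would underestimate these beads and might order too little probe. That discount belongs to beads loaded with oleate-capped dots before conjugation. Such dots collect on the surface and probably block carboxyls, even though titration stays high. In that case I would need to bind a reporter to the loaded beads, release it and measure it in the supernatant.

My dots arrive at readout, long after the probe is attached. Nothing has been swollen into the polymer, so the beads I activate are the same material that was characterized last week. I can use that coupling figure as it stands.

I will multiply its value in nmol/mg by my bead mass to get the upper limit on attachment. DNA is bulkier than a small amine, so I will try a few probe inputs, as I normally would. Then I will activate with EDC/sulfo-NHS, couple and wash, keeping a no-EDC tube to check for sticking. No new capacity assay is needed.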